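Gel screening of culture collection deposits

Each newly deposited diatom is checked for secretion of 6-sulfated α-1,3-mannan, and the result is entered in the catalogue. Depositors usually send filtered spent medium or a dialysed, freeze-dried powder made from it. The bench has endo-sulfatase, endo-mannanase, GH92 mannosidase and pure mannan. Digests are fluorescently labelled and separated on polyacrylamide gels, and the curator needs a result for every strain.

1. Purify both medium and redissolved powder by anion exchange. Dialysed exudate retains other polymers and can block digestion completely, leaving empty lanes from genuine producers. Already purified glycans are exempt.

2. Collect a broad 0.5–5 M NaCl fraction and desalt it. This can suffice for detection, since complete separation is not always needed.

3. Digest with 0.01–0.1 mg/mL enzymes in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and calcium-supplying sea salts. Include an undigested lane to reveal existing bands.

4. Look for a ladder after endo-sulfatase and endo-mannanase, then mannose-6-sulfate after GH92. Expect little free mannose unless an exo-acting mannose-6-sulfate sulfatase is also added.

5. Spike pure mannan into every purified negative and into buffer, then digest. The interference is poorly characterised, so it needs checking directly. If the sample's bands gain less intensity, repurify, starting with a 1.35 M wash and 2.5 M elution.

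6. Enter "not detected" only for purified samples with good spike recovery. Mark all other blanks "inconclusive" and retest, because catalogue users will read a negative as absence.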